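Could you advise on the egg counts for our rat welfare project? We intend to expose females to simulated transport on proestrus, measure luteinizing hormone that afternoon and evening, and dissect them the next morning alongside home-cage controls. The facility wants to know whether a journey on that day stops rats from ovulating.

Plan to open the full length of any oviduct whose ampulla yields nothing. In stressed mice lacking a detected surge, the oviducts are usually empty, yet an occasional animal has eggs beyond the ampulla and would be miscounted as blocked. The cause is unknown and the evidence is a very few mice, so rats need their own check. Verify that your controls have ampullary eggs at collection, and record positions in every rat. List eggs found lower down separately, with timing unconfirmed, and reserve "no ovulation detected" for rats with both tubes completely empty.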